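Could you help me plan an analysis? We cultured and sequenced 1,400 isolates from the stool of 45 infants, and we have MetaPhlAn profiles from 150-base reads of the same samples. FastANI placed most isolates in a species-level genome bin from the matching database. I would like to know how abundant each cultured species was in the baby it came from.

First find out what MetaPhlAn calls your isolates. It relies on marker genes, so an entire bin can appear under another label despite excellent FastANI matches, making those species look absent. Take a few random isolates from every bin, plus all unplaced ones. Simulate 150-base reads from each at tenfold coverage, and profile them separately with your original version, database and settings. Where a bin's tested isolates all receive the same alternative, relabel that bin. Where they split, test every member. Give unplaced isolates their MetaPhlAn label, if any, and then join.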